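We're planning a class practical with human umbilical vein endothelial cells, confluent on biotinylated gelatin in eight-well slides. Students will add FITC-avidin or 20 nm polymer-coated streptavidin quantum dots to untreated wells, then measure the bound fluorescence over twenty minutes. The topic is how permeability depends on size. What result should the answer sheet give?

A two-probe demonstration isolates size only if both probes face the same obstacle. When one is restricted to narrow seams and the other can use a broad surface, the available area can outweigh any difference in diameter.

Avidin keeps to the seams between cells. In rat microvascular cultures, the dots appear to cross the cell bodies, for reasons still unsettled, and their apparent permeability is about fourfold higher. I suspect your cells could do likewise, leaving students to conclude that junctions favour larger objects.

Since the size rule holds only for tracers sharing a pathway, don't promise that the dots will be slower. Pair avidin with 300 kDa phycoerythrin-NeutrAvidin, each at about 0.1 µM in 1% albumin, and predict that the larger protein will lag. Rehearse it first, as resting deposits are faint. If you keep the dots, overlay their signal on cell outlines during that rehearsal. A diffuse glow with dark nuclei would suggest they belong in a separate exercise on routes.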